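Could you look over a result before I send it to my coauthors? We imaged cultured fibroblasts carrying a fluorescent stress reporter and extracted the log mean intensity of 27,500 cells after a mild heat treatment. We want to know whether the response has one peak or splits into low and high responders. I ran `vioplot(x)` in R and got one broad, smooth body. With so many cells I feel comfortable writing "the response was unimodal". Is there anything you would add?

Test the intensities themselves with `diptest::dip.test(x)`. A small p-value from Hartigan's dip test is evidence against unimodality, however smooth your figure is. Default `vioplot` can show one body for equal groups about two and a half within-group standard deviations (SD) apart, even with tens of thousands of cells. Oversmoothing is the likely reason, and a textbook bandwidth formula will not tell you what the package actually did. Use unrounded values, because heavy rounding distorts the test.

Next, redraw with `DataVisualizations::MDplot`, whose Pareto density estimate needs no tuning. Put it beside `geom_violin` or a finely binned histogram and see whether a valley appears at the same intensity.

Then overlay a Gaussian with its mean set to your median and its SD to IQR/1.349. Shoulders or a flattened top can hint at low and high responders before the dip test reacts, although they do not prove a mixture.

Check any feature against the quantiles, the observed range and D'Agostino's skewness test. Your original violin may understate skew, while the Pareto estimate can exaggerate little ripples. Bean and ridgeline plots can invent peaks and extend past hard limits, so do not let them settle the matter.

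Finally, find out what you could have detected. Simulate 27,500 values from one Gaussian, and from pairs of Gaussians 2 to 3 SD apart. Apply the same plots and repeat the test about 100 times per setting. The rough separation I quoted rests on large, equal groups, particular software versions and judgements by eye. If responders may be a minority, simulate that too and expect to need a wider gap.

Name the test and plotting function in the paper. If every check is negative, write "no evidence of multimodality" and give the detectable separation. Avoid claiming one population, since equal Gaussian groups under 2 SD apart really do have one mode.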